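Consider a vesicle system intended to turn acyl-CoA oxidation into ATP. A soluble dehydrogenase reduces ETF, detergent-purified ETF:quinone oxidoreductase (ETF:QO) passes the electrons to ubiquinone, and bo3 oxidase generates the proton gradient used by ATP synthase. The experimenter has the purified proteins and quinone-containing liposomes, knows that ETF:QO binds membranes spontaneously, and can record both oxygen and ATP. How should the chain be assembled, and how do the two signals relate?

Put ETF:QO into the lipid mixture before removing detergent. The reason follows from balancing protons at steady state:

ATP rate = (p × J − L)/n.

Here J is electron flux, p is protons translocated per electron, L is leak flux, and n is protons used per ATP. Oxygen consumption equals J/4, so it can remain healthy while L consumes the entire proton supply. Acyl-CoA gives a modest J, leaving little margin.

Adding ETF:QO to finished vesicles establishes J but can impair ATP synthesis from about 0.5 µM. A larger L is the likely explanation, although whether detergent or protein insertion causes it is unsettled. The effect depends on the enzyme preparation: NDH-2 can work when added at 1 µM.

Accordingly, treat 4 mg of liposomes with 0.5% cholate on ice for 10 minutes. Add about 200 µg synthase, 35 µg oxidase and then 120 µg ETF:QO. After 15 minutes at 4 °C, desalt and pellet.

Test coupling by comparing NDH-2/NADH-driven ATP in vesicles made with and without ETF:QO. Test J by acyl-CoA-dependent oxygen uptake, and count only uncoupler-sensitive ATP.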